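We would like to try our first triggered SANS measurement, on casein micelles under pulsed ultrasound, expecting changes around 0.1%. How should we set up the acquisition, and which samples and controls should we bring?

Record in event mode, with the ultrasound generator's gate signal timestamped alongside the neutrons, so you can choose the binning afterwards. Start with 2 s on and 8 s off, folded into 20 frames, and lengthen the rest if the signal hasn't recovered. Fast cycling cancels drift far better than separate on and off runs. If event mode is unavailable, use triggered histograms.

Stay at one setting covering roughly 0.003 to 0.03 Å⁻¹. Measuring 0.1% at five sigma takes 50 million counts in each state, so pool Q bins and allow hours per condition. Save 15 minute files to catch cumulative damage. Minimize leakage past the beamstop and don't normalize frames by a beam spot, since some wire detectors have their own frame-locked modulation, which can approach your signal in bright pixels.

Bring micelles at about 10 and 25 mg/mL in D2O milk salt buffer, since plain water gradually dissociates them. Use a thermostatted 1 to 2 mm path, with fresh aliquots for each power. Degas the buffer and start below cavitation, because bubbles easily swamp 0.1%.

Your most useful control is the sample with the amplifier driving a dummy load, which reveals electrical pickup and detector modulation at the real count rate. Keep the trigger, frames and beamstop identical, and if it shows modulation, subtract its time-dependent part at each Q. Then run sonicated buffer for bubbles, static curves a few degrees apart for heating, and a stable strong scatterer such as silica under ultrasound. Give the main control comparable counts.

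Before travelling, test the cell with a thermocouple, compare DLS before and after pulsing, and agree trigger levels with your local contact.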